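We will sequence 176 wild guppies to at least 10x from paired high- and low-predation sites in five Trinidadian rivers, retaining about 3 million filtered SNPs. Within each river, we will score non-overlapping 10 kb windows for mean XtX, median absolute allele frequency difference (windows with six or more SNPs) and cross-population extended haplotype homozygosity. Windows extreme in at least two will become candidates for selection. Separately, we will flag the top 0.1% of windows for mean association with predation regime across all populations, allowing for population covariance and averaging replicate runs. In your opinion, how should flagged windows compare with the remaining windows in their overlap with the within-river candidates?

I start with what would make a window score highly in both analyses. Association with predation is strongest when allele frequencies shift in the same direction in several rivers, and those same shifts raise within-river XtX and frequency differences, sometimes with extended haplotypes.

Could the rivers be too independent for that to produce overlap? Drift in small upstream populations and adaptation through different alleles will create many river-specific candidates. To remove the enrichment, though, nearly all the top associations would have to come from shifts too modest to be extreme in any river. That seems unlikely for the top 0.1%, where large shifts in two or three rivers can drive the score.

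I also wonder whether flagged and remaining windows differ in other ways. Low recombination or few SNPs can make window averages more extreme, and covariance correction does not remove that. Both scans also share genotypes and sampling noise. These effects would add overlap, so they limit its interpretation without reversing it.

I expect flagged windows to overlap within-river candidates at a clearly higher rate than the remaining windows, although often in only one or a few rivers, and most candidates will remain unflagged. I would treat that as agreement between related analyses, since it cannot independently confirm parallel selection.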